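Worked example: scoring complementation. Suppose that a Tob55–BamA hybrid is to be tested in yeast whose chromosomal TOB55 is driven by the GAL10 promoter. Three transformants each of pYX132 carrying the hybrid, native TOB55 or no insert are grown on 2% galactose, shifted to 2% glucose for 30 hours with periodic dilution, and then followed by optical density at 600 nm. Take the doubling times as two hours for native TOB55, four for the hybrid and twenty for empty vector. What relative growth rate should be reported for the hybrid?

Glucose represses the GAL10 promoter, after which existing Tob55 is diluted by division and growth comes to depend on the plasmid. Could leftover protein or promoter leakage explain the hybrid's growth? The empty-vector cells share both sources and the same 30-hour depletion, yet take twenty hours to double. That background cannot account for growth five times as fast.

Growth rate is ln 2 divided by doubling time, giving about 0.35 per hour for native TOB55, 0.17 for the hybrid and 0.035 for empty vector. Report the hybrid's relative growth rate as 2/4, or 50% of native, alongside 10% for empty vector. This is substantial partial complementation.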